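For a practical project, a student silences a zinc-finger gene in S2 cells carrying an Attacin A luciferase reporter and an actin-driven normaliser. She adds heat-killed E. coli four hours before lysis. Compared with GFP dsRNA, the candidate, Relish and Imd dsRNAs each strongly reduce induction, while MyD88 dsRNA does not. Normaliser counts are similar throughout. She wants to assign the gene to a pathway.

Question 1. When would dependence on Relish be misleading?

It can mislead when Spätzle drives a Drosomycin reporter in S2 cells. That Toll response needs Relish and Dorsal, although upstream Imd components are dispensable. Reports differ between labs, so anyone using that assay should check Relish alongside MyD88 and Imd knockdowns in their own cells.

Question 2. Does that concern affect her experiment?

It does not. She is inducing Attacin A with E. coli, which is a standard Imd assay. Relish is the expected transcription factor and a valid blocking control. Her Imd and MyD88 wells agree with that ordinary reading.

Question 3. How should she analyse and report the result?

She should divide reporter by normaliser to obtain R, then calculate percent activity as 100 × R(knockdown)/R(induced GFP), with unstimulated GFP wells marking complete loss. She can report the gene as a candidate positive regulator of the Imd response, then confirm it using several target genes in flies with and without infection.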